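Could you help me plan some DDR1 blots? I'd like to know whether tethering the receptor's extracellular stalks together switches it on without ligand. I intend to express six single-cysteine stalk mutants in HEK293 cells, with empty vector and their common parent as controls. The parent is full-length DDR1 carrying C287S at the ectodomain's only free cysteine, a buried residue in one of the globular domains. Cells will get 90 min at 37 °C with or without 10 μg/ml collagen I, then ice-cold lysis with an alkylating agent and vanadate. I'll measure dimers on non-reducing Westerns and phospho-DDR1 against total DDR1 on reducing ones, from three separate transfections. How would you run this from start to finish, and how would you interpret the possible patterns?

The comparison depends on the parent being a working receptor. Replacing a buried cysteine could disturb folding, but serine is a conservative change, no disulfide is lost, and every mutant shares it. The parent's collagen response will confirm function, so I would keep this background.

Transfect equal, modest amounts of DNA, since overexpression raises basal phosphorylation. After about 24 h, serum-starve overnight, then give collagen or its vehicle for 90 min. Lyse on ice with roughly 20 mM N-ethylmaleimide, 1 mM vanadate and protease inhibitors. Clear and split each lysate. Run one half non-reduced on a low-percentage gel, scoring dimer (roughly 250 kDa) as a fraction of total DDR1. Reduce the other half, confirm that dimers collapse, and measure phospho-DDR1 over total within the linear range. Include parent and empty vector on every blot, and compare within each of the three transfections.

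A mutant with little dimer has not tested tethering. One that dimerizes but responds to nothing is either locked inactive or poorly delivered to the surface, which surface biotinylation would help distinguish. One that dimerizes, stays quiet and responds to collagen shows that its tether permits activation but is insufficient to cause it. Tethering switches DDR1 on only if cross-linked mutants are reproducibly more phosphorylated without collagen than the unstimulated parent at similar expression.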